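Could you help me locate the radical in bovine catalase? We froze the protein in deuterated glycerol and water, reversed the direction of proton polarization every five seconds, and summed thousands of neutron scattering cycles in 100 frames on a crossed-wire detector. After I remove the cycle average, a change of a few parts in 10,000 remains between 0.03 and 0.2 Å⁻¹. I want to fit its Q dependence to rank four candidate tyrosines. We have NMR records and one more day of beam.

Spend that day on matched solvent, keeping the microwave cycle, trigger, frames, geometry and beamstop unchanged and aiming for comparable statistics. Your ranking depends on the low-Q shape, which a wire detector can distort. Its pixels may oscillate with the framing, and modulation from beam leaking past the beamstop spreads along the wires. This survives removal of the average and can cancel a signal like yours, favouring the wrong tyrosine.

1. Put both runs on a common scale, without normalizing frames by a beam spot, whose variation may be mostly electronic.
2. For each run, form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, using the cycle mean.
3. Calculate C = (2/100)ΣZ cos(2πk/100) and S = (2/100)ΣZ sin(2πk/100) over frames k.
4. Subtract the solvent's C and S from the protein's, then fit each candidate site.
5. Separately, fit the uncorrected protein Z with each site model plus a smooth background in Q and time. Include polarization-dependent incoherent scattering, with bulk polarization constrained by NMR.

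The subtraction assumes that the detector behaved identically in both runs, so trust a ranking only if both routes support it.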